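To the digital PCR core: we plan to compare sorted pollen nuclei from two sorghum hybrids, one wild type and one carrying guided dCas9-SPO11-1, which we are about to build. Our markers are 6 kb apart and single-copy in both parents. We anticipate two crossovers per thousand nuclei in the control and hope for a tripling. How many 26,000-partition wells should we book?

With single-copy markers, you needn't fear signal from duplicated loci. What governs the booking is the rarity of the event. When true positives are scarce, an assay's own mistakes make up much of each count and pull ratios toward one.

In rice pollen, false recombinants run at roughly one to four per thousand. If sorghum gave two, your tripling would read as a doubling, and a run sized for clean counts could miss it.

Book a pilot first, with mixed pollen from both parents beside the wild-type hybrid. Load 1,000–2,000 nuclei per well and budget for 20% being genotyped, so about 35 wells per sample for 10,000 calls. We'll size the main run from those rates, include the mixture again, and calculate (test − background)/(control − background).

Before reserving that run, build your fusion from genomic SPO11-1 with its introns, and confirm that it rescues a spo11-1 null against dCas9 alone. The rice cDNA version can fail, possibly because splicing matters. Reports are mixed and sorghum needs its own test, so allow time for those seed counts.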